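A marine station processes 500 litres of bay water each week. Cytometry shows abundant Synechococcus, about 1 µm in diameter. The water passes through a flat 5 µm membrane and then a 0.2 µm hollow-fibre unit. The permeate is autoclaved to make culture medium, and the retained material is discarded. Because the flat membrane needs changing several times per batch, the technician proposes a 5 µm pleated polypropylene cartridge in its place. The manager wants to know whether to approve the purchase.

The station keeps the water and throws the cells away, and all three answers follow from that.

**When would this substitution cause trouble?**

It would matter if small cells were being harvested downstream. Fibrous media catch particles well below their stated size, so even a 20 µm cartridge can remove a third or more of 1 µm cells. Someone collecting them would begin near 35 µm and compare recovery with that of the old membrane.

**Does that concern apply to this station?**

It does not. A cell caught in the cartridge would have been removed by the hollow fibres anyway, so nothing of value is lost. A much coarser cartridge would only send more debris to the expensive final filter.

**What should the manager do?**

The manager should approve the 5 µm cartridge, provided it suits the pump's flow and pressure. The technician should flush it before use, replace it at the maker's stated pressure drop and continue the usual checks on the 0.2 µm unit. No cell recovery test is needed.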